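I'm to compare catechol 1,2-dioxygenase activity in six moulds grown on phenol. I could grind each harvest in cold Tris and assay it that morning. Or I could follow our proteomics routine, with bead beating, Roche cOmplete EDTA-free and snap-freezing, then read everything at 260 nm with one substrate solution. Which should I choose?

The second route is tidier, but assumes that banked extracts behave like new ones. Freezing can ruin working structures without removing their ingredients. Membranes prepared from frozen uptake vesicles can bind virus normally and no longer fuse with it, possibly through faulty assembly.

My extracts could similarly hold plenty of disabled enzyme, and I'd score capable moulds as negative. A yeast version doesn't survive freezing. It also loses nearly all activity in that cocktail, for reasons unknown. I can only suspect the same of moulds.

I'll take the first route, at pH 7.5 with 0.5 mM catechol, leaving out cocktail and EDTA. If proteolysis appears, I'll test single inhibitors against untreated portions. No negative gets blamed on iron until it comes from fresh, unfrozen, inhibitor-free extract.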